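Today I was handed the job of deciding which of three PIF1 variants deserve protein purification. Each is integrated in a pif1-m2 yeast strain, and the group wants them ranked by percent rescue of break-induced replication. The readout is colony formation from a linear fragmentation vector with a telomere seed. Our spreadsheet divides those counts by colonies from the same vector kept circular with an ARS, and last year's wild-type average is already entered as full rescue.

Percent rescue is 100 × (variant − mutant) / (wild type − mutant), so every ranking depends on sound efficiencies. Our circle retains the seed and may give few or no colonies in pif1-m2, despite needing no repair. That would leave my baseline inflated or undefined. If inactive variants also depress the control count, they could look like good rescuers, and we would purify the wrong proteins.

I will use a CEN/ARS plasmid with the same marker and no telomeric repeats. Portions of each competent preparation will get 100 ng of it or of linear vector. Efficiency will be linear colonies over seed-free colonies, each corrected for the fraction plated.

Last year's wild-type average has to go, because a different control shifts the scale. I will run wild type, pif1-m2 and all three variants together at least three times, then calculate rescue. The baseline needs measuring because pif1-m2 may retain some repair.

The failure is known for only one vector and background, so I will pilot both circles in the variants and inspect the raw counts.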